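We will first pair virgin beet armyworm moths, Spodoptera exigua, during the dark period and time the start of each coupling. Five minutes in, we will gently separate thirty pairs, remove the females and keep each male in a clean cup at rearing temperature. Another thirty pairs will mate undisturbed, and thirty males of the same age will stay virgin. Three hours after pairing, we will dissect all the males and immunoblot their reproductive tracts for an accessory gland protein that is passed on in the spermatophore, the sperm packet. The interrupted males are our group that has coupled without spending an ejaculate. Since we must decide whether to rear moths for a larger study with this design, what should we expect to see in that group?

Coupling in these moths lasts on the order of an hour, so five minutes is roughly a tenth of it. If protein left the male steadily and stopped on separation, he would keep about 90%, which a blot would barely distinguish from a virgin's supply. Little should have reached the female by then. But that reasoning assumes that removing her stops the process.

A moth builds his spermatophore from secretions stored in order along the tract and driven outward by muscular contractions that begin early in coupling. Once started, that sequence may need little further input from the female. The males will sit for another 175 minutes, about three times the length of a normal mating, which is ample time to finish it and expel the material into the cup or leave it stuck to the genitalia. A male could thus transfer nothing and still spend his ejaculate. Material that merely shifted within the tract would still register on the blot, but anything extruded would be lost.

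Could fresh synthesis hide such a loss? Males generally need until about the next night to recharge. Three hours is an eighth of a day, so I would expect only a small part of the store to return, leaving depletion visible. Nor is sample size a serious limit. With 30% variation between individuals, thirty males give a standard error near 5% or 6%, small against a loss of half or more. Those numbers would reveal the problem clearly, though they could not repair the control.

My forecast is that the interrupted males are at real risk of being depleted, looking more like fully mated males than virgins. I consider that more likely than not, though I am unsure whether every male is committed by five minutes. I would hold off on the larger rearing until this run has been blotted, and inspect each interrupted male and his cup for extruded spermatophore material before counting him as unspent.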